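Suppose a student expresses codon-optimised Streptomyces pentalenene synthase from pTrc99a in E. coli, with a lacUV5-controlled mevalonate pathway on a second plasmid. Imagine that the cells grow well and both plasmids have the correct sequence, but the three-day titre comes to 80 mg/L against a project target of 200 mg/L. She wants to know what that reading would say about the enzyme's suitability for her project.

**Would 80 mg/L mean that the enzyme cannot meet the target?**

It would not. Paired with a lacUV5 pathway, pTrc99a delivers only about a third of the pentalenene that a T7 package does. A threefold gain would put her target within reach with the same enzyme.

**What should she run before judging it?**

She should compare the gene in pBbE7a with her trc construct, both in DH1(DE3) carrying the p15A lacUV5 plasmid. The cultures grow at 37°C in EZ rich medium plus 10 g/L glucose, receive 0.5 mM IPTG at around OD600 0.6, and then spend 72 hours at 30°C with a 20% decane overlay.

**If the titre tripled, would that prove that synthase had been scarce?**

Scarce synthase is the likeliest explanation, but a T7 system can also increase upstream enzymes and so might improve precursor supply. Nor could she credit the promoter alone, since the vector and cloning sites change too. She should attribute the gain to the complete package and use that package for production.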